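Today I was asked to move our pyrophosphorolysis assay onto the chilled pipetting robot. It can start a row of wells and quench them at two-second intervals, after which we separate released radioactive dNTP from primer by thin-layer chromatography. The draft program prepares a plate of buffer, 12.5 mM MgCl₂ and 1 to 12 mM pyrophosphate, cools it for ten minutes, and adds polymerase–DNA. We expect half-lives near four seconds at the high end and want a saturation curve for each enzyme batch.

The order of additions has to change. During cooling, wells above roughly 5 mM pyrophosphate would deposit its magnesium salt, and the lost substrate could pass for saturation. A fresh mixture stays supersaturated for around 30 seconds, so magnesium must go in last.

I will chill pyrophosphate with polymerase–DNA, after checking that it does not bind without metal. The robot will start each row with MgCl₂ and matching cold dNTP (20 µM final) to block label reincorporation and further shortening. Quenching by 20 seconds covers five half-lives in the concentrated wells. The delay is approximate and may differ with robotic mixing, so I need a turbidity time course from a mock row.

The script will fit exponentials and then k = kmax[PPi]/(Kd,app + [PPi]), giving apparent constants. I am leaving out any metal occupancy factor. When nucleotide release is much slower than chemistry, free magnesium can fall substantially with little effect on the observed rate. I will flag late stalling as possible precipitation, and rerun with more magnesium if initial rates turn downward.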